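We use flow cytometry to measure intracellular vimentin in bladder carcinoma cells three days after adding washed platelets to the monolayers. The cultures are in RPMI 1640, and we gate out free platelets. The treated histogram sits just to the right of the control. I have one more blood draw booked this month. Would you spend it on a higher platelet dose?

I would spend it on testing EGTA. Medium calcium can limit induction, probably by activating platelets too soon, and extra platelets would face the same problem. Match the chelator roughly to the calcium. DMEM calls for about 2 mM, but RPMI holds only around 0.4 mM calcium before serum, and overshooting can wipe out induction. Try 0, 0.2, 0.4, 0.6, 0.8 and 1 mM, added immediately before platelets. Look for the largest shift that leaves adherence, unstimulated cells and TGF-β controls unaffected. The benefit is unproven in RPMI, so compare against zero.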